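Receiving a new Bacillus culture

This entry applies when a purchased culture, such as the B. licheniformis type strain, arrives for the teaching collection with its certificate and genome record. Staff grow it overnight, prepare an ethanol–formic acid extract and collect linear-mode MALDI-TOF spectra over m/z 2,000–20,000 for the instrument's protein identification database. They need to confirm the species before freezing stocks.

These settings record a protein fingerprint, dominated by ribosomal proteins. Type strains can mislead when someone expects a lipopeptide from its gene cluster, but this identification does not depend on lichenysin production. Follow the routine procedure.

1. Calibrate with the bacterial test standard, because matching requires accurate masses.
2. Measure duplicate spots and a blank to expose poor spotting or carryover.
3. Apply the manufacturer's species threshold and inspect the next-best matches, because close relatives can score similarly.
4. Freeze clear matches, and resolve ambiguous ones by sequencing so that stocks are correctly named.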